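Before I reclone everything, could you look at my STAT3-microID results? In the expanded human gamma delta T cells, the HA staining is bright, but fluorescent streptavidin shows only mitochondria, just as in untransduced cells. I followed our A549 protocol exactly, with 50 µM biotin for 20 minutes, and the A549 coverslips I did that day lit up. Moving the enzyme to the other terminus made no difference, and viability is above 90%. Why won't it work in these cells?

Don't reclone yet. My best bet is that 50 µM for 20 minutes is too little biotin for too short a time. Expanded primary T cells can need about ten times more than cell lines, and hours of labeling, possibly because their own carboxylases compete for it. The mitochondrial signal is those biotinylated carboxylases, so your staining works.

I'd expect 500 µM overnight to give you the best chance, but needs may vary with the ligase and T cell subset. Try 50 and 500 µM biotin for 20 minutes, 2 hours and 16 hours, using cells that are actively growing and were fed with their normal medium and IL-2 the day before. Include untransduced cells at the highest exposure and transduced cells without added biotin, and wash thoroughly before fixing. Use an aqueous stock, since DMSO should stay at or below about 0.2%.

Read this out by streptavidin and HA blots, with equal protein from A549 cells alongside, blocking with BSA because milk contains biotin. Diffuse labeling is easy to miss beside bright mitochondria in such small cells, so a smear under your original conditions would mean imaging was the limitation. Improvement with time or dose gives you your new conditions. A weak or truncated HA band, instead of one near 110 kDa, points to expression or cleavage, in which case also check that untransduced cells are HA negative by staining.

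Use the lowest dose and shortest pulse that work. If a full-length fusion barely labels even at 500 µM overnight, then I'd switch to ultraID or TurboID, though these may also need hours in T cells and so blur brief cytokine responses.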